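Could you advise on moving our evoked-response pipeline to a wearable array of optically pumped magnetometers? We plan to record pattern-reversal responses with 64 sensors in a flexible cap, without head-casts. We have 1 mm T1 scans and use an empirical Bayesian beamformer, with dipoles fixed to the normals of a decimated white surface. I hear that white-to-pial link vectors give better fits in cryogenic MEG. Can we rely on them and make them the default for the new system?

Treat them as a candidate, and let a small pilot choose your default.

With high signal-to-noise evoked responses, head-casts and your beamformer, link vectors improve fit in almost everybody. Staying with white-surface normals forfeits that gain, even if you take them from the full-resolution mesh or average them over patches. Your cap, however, changes both where the sensors sit and how precisely you know their positions. The advantage may or may not survive that change, and your present normals deserve the same scrutiny.

1. Record a few participants with the intended protocol. Collect enough trials for clean averages, as heavy noise can hide even large orientation errors.
2. From each T1, extract white and pial surfaces whose vertices match one to one.
3. Remove about nine in ten pial vertices, leaving roughly 30,000. Keep the same indices on the white surface and reuse the pial triangles. Separate decimation would break the matches.
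4. Build three models with sources at identical white vertices. Give the first your decimated normals and the second the full-resolution normals at those vertices. Give the third link vectors, (p − w)/‖p − w‖, where p and w are the matched pial and white coordinates.
5. Compute fresh lead fields for each model and invert the same data with otherwise identical settings. Run all three even if their directions look almost alike.
6. For each person, subtract the free energy of the decimated-normal model from that of each alternative. Count differences above +3 as gains and below −3 as losses, and tally both. You can also compare cross-validated error, for which lower is better.

This tells you which model best fits data from your array, which is a narrower matter than which localizes best. If one method wins consistently across the pilot participants, make it the wearable default. Otherwise, keep your decimated normals.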